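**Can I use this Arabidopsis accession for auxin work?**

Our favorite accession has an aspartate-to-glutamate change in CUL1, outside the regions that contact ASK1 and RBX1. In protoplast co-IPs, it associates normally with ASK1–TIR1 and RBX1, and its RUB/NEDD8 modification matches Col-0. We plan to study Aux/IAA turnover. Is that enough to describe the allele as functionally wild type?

**Best answer:** None of your co-IPs measures an Aux/IAA protein. A conservative cullin change can spare assembly yet impair degradation, apparently by weakening substrate capture. Support for this is slim and comes from outside plants, so check directly.

Express each CUL1 equally, hold auxin constant, and briefly block the proteasome to even out substrate levels. Then compare Aux/IAA recovered per unit of precipitated TIR1. Also knock down CUL1 and the TIR1/AFB receptors separately in your accession and several reference accessions. If effective knockdown raises substrate only in the references, your pathway is probably already impaired.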